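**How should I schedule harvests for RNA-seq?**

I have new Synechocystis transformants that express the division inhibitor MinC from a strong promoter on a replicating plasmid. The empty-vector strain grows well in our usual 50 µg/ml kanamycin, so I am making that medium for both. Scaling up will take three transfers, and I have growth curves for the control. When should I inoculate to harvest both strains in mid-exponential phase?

**Best answer:** First find the kanamycin dose your MinC strain can sustain, which may be only a tenth of the control's. Stronger selection probably favors extra plasmid copies, making expression lethal. Try twofold dilutions from 50 to about 1.5 µg/ml through several subcultures, since initial growth can overstate the sustainable dose about fourfold. Pellet a sample at each transfer, and reject doses giving blue supernatant, which signals lysis. Choose one that supports repeated growth and retains the plasmid. Then schedule your harvest from fresh growth curves of both strains at that dose.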